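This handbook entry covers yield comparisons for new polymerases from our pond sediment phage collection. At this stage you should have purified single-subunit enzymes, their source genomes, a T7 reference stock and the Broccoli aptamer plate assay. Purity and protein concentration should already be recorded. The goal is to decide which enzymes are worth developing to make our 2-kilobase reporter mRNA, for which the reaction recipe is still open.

Step 2 has the greatest influence on which enzymes survive the screen.

1. Derive a consensus promoter from the regions upstream of several genes in each source genome. A fixed window ahead of the capsid gene may omit part of it.

2. **Assay every enzyme, including T7, at both pH 6.5 and 7.5 before ranking.** Include 6.0 and 8.0 when wells permit. Standard T7 conditions can hide half to five-sixths of an acid-preferring enzyme's output, and most of that can remain hidden at 7.0. Incubate at 37 °C unless the source habitat argues for less.

3. Buffer with 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0, because Tris has little capacity below 7. Verify pH in the warmed mixture containing NTPs and magnesium, since additions and temperature shift it. Overlap two buffers at one pH to expose effects of buffer identity.

4. Give faint but active enzymes a series from pH 6 to 9, spaced by 0.5, before rejecting them. Wider spacing can skip a peak. Extend the series if an endpoint wins, and then tune promoter, temperature and magnesium.

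5. Read all samples after dilution into a single neutral dye buffer, so that reporter brightness is comparable. Calculate score = (best candidate signal − blank) / (best T7 signal − blank).

6. Make the 2-kilobase mRNA with the finalists, quantify it after purification and examine it by denaturing electrophoresis. Calculate usable yield = total mass × full-length fraction. An enzyme that excels on short RNA may make mostly incomplete long RNA. Where double-stranded RNA matters, assay it as well, against T7 at matched pH.

Acidic optima are documented only sparsely, and their frequency and mechanism are unknown, so record each enzyme's own curve. If a later project dictates the reaction pH, compare the enzymes at that value.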